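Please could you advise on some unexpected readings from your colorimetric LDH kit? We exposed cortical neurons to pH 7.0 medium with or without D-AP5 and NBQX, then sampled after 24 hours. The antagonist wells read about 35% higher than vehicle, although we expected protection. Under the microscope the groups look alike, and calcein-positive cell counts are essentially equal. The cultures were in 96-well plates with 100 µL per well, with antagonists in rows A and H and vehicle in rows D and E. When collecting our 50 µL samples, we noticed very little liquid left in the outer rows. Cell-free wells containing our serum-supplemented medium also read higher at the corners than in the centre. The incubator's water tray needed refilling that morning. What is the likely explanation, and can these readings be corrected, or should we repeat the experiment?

The likeliest explanation is evaporation from the outer rows, made worse by the low water tray. Your antagonists were all in edge wells, where water loss would concentrate both the released LDH and the LDH already present in serum. Losing about 26 µL from 100 µL is enough to raise a reading by 35%. The higher corner blanks support this, and the equal calcein counts suggest similar survival.

I would repeat the experiment. If you recorded the remaining volumes, you could subtract position-matched blanks and multiply each reading by its well's total volume at sampling to get a rough estimate. However, treatment and position are completely confounded, so this would not support a conclusion about the drugs.

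For the repeat, fill the perimeter wells with 200 µL of sterile water or PBS and distribute treatments randomly across the inner 60 wells. Top up the tray beforehand, keep the plate away from the door, and consider using 150 to 200 µL per culture well. Include cell-free blanks for each medium, with and without antagonists, and fully lysed wells for maximum release. Reducing serum to about 1% will lower the background if your neurons tolerate it. To confirm the explanation quickly, add the antagonists or vehicle to identical aliquots of lysate. Equal readings rule out interference with the assay.

The calcein counts also show no sign of protection, so check that there is an injury to prevent. Exposure to pH 7.0 is fairly mild, and acidity itself inhibits NMDA receptors. Include a pH 7.4 control and a positive control, such as 100 µM NMDA with and without antagonists, and measure the medium's pH after equilibration in the incubator. If pH 7.0 causes no more death than pH 7.4, you will need a stronger insult before you can judge protection.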